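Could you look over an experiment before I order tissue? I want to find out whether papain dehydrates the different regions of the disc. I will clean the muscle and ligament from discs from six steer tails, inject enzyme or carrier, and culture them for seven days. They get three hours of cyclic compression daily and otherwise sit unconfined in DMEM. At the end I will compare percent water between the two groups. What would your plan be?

Your stripped discs will spend 21 hours a day unconfined in medium. Control outer annulus can gain water that way, so papain tissue could appear dehydrated without having lost any. Add a fresh baseline from the same steers.

1. Pilot fresh against carrier discs to set your sample size. Not every lab sees this swelling.
2. Randomize each tail's discs to day 0, carrier and papain. Standardize rinsing, and sample day 0 before culture.
3. End all cultures at the same stage of loading. Immediately weigh roughly 50 mg each of nucleus, inner annulus and outer annulus, then lyophilize to constant mass. Percent water is 100 × (wet − dry)/wet.
4. Compare all three groups by region, accounting for steer and adjusting the intervals for multiplicity.
5. Verify digestion through glycosaminoglycan in tissue and medium.

Claim dehydration only where papain falls below day 0, and report any gain in the controls alongside it. If controls rise while the papain minus day 0 interval fits within a preset margin, say that treated tissue lacked culture-associated swelling, without implying protection.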